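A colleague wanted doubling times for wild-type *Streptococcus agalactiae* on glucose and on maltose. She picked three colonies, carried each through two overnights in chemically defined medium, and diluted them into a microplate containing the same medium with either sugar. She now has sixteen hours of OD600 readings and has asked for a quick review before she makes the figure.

Most people would start by acclimating the cells as she did. However, one to three overnights in defined medium can enrich mutants of FabT, the fatty acid synthesis repressor, so her curves may overstate wild-type growth. She should repeat the experiment with Todd Hewitt precultures, washed twice in sugar-free defined medium just before inoculation, and fit log OD after the first one or two doublings. She should also Sanger sequence *fabT* from whole inoculum and endpoint populations, looking for mixed peaks. Variants below about 15–20% can escape detection.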